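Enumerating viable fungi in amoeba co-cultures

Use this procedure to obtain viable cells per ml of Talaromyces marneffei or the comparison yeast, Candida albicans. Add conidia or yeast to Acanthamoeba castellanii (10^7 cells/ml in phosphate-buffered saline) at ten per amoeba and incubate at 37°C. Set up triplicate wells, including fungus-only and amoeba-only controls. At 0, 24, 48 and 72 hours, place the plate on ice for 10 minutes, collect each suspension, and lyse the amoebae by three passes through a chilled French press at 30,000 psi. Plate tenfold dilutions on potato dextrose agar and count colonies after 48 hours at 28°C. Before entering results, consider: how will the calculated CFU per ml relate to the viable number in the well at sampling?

Let's follow a living fungal cell from the well to the agar. To be counted, it has to survive the step that bursts the amoebae. If we were drawing the suspension through a needle, we would worry little, because fungal walls withstand shear that tears amoebae apart. Here, though, we are using three French press passes at 30,000 psi, about 200 MPa, which is a treatment used deliberately to break open yeast. Chilling limits heating but does not prevent rupture. If each pass broke, as a rough illustration, 50–90% of the cells, only about 12% to 0.1% would remain.

Could the fungus-only wells correct for this? They would lose cells too, so the controls could look consistent while all the counts were low. We cannot assume the loss cancels in ratios either, because small conidia, Candida yeast and the forms that develop during incubation differ in size and wall strength. Breakage can therefore vary with species, time and exposure to amoebae.

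We should expect the calculated CFU per ml to fall far below the viable number in the well, plausibly by tenfold or more, so these counts should not be entered as viable numbers. We should replace the press with several passes through a 27-gauge needle or a validated mild detergent lysis, confirm amoebal rupture microscopically, and check recovery by plating each fungus before and after that treatment.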